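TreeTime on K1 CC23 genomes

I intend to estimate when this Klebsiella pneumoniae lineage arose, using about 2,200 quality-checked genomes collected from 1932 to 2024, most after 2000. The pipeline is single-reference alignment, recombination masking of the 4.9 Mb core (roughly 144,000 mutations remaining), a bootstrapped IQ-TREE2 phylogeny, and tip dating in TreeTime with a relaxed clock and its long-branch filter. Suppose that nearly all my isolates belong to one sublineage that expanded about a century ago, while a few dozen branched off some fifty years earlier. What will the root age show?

I start from what the root represents, which is the most recent common ancestor of all the retained genomes. A few dozen early-branching isolates define that node even when the other two thousand belong to a younger sublineage.

Could the date reflect the method more than a real clock? At a rough Klebsiella rate of one to a few substitutions per genome per year, 92 years of sampling should span around a hundred substitutions or more. Even the years since 2000 should contribute tens. With recombination masked, that ought to give usable signal, and the root is only about sixty years before the oldest sample. The few historical genomes have disproportionate leverage, so I would refit without them and check the root-to-tip trend. Still, erasing a fifty-year separation would take a major distortion, whereas I would expect ordinary rate uncertainty to move the dates by years to a few decades while preserving their order.

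I also wonder whether the filter would discard the early branches. TreeTime's clock filter flags tips whose root-to-tip distance is anomalous for their sampling date. An early-diverging isolate evolving at the usual rate has had just as long to accumulate changes from the root as any contemporary isolate, so it should pass. Wrong rooting could upset that, making it worth confirming the root with an outgroup and checking the flagged tips, but wholesale loss of a few dozen sound genomes is unlikely.

I therefore expect a root about 150 years ago, roughly the 1870s, with the dominant sublineage appearing as a separate node around the 1920s. I would report both with their intervals, describing the root as the common ancestor of sampled K1 CC23. The lineage itself could be older, since extinct or unsampled branches leave no trace in this tree.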